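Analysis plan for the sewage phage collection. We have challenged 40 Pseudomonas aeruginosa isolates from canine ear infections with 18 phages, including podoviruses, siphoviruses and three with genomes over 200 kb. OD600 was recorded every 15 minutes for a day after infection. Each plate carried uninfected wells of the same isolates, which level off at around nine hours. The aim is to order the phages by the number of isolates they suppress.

Some phages, certain jumbo phages among them, lyse cultures only after the uninfected control reaches stationary phase. The conventional virulence index stops there, so it could score a broad-range candidate as inactive. We will therefore integrate every curve over 0–24 hours and calculate R = infected area/same-isolate control area. Phages will be ranked by how many isolates give R below 0.8, provided that cutoff lies outside control variation. Speed will be reported separately, as the first time the cumulative ratio drops below 0.8. Continued decline relative to controls at 24 hours will prompt a longer pilot.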